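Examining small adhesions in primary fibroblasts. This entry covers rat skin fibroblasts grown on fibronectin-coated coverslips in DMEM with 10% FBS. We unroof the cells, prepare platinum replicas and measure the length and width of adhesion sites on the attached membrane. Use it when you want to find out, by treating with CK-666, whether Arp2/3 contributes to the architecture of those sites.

Replicas of cells exposed to CK-666 in 2–10% serum still contain extensive branched actin. Normal-looking adhesions under those conditions therefore cannot rule out a role for Arp2/3. This regimen comes from qualitative work on clathrin lattices, so verify it here.

1. Keep attached cells in 0.1% FBS for about 18 hours, then treat for 4 hours with 200 µM CK-666 at that serum level. Far fewer networks should survive.
2. Run a starved DMSO control alongside, plus a 10% FBS group. Serum withdrawal changes adhesions too, so only the starved control isolates the drug's action.
3. Unroof promptly in ice-cold buffer with phalloidin and fix without delay. Warm, drug-free medium with serum restores branches within 30 seconds.
4. Score branched networks at adhesions and nearby clathrin lattices in all groups before measuring dimensions. Edge retraction does not demonstrate local inhibition. Trust a negative result only if networks are present in controls and rare after treatment.
5. If cells detach, try 100 µM for 4 hours in 0.1% FBS without prior starvation. If serum proves indispensable, retain it and report partial inhibition.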